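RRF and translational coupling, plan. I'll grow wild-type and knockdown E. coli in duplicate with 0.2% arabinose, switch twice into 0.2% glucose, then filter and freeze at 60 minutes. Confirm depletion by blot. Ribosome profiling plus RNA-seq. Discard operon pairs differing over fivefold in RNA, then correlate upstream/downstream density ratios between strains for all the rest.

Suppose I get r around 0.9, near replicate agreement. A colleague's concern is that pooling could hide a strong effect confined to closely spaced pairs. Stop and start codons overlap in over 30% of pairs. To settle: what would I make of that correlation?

Whether pooling can conceal an effect depends on the subset's size and the spread of the ratios. Suppose, roughly, that log2 ratios have a standard deviation of 1 to 1.5. Shifting 30% of pairs by d log2 units adds a variance of about 0.21d². Starting from replicate agreement of 0.9, a twofold shift would lower r to about 0.82–0.86, and a fourfold shift to about 0.66–0.77. Overlapping pairs are therefore too common for a strong, general effect to leave the correlation at replicate level. Changes of 20–30%, or large changes in a handful of pairs, could still escape.

Depletion speed also deserves a check, since existing RRF disappears mainly through growth. Sixty minutes allows roughly two doublings, with further dilution from any earlier growth in glucose. The blot measures what remains, and ribosomes accumulating at and behind stop codons would show in the same data that recycling has become limiting. Those queues span roughly 30–100 nucleotides of a typical 1,000-nucleotide gene, so excluding gene ends keeps them from distorting the densities.

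With depletion confirmed, the correlation supports the reading that reducing RRF has little effect on the relative translation of neighboring genes, including closely spaced ones, among the pairs retained. RRF is thus unlikely to be a major general determinant of coupling under these conditions. Plotting the change in ratio against intergenic distance would answer the colleague directly, and it should be nearly flat.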